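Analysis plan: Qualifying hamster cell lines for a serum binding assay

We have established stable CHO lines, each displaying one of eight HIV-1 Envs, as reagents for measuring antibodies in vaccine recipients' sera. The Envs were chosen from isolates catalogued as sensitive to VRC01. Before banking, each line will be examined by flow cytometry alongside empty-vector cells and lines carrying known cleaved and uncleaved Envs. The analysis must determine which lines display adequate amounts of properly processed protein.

We will score PGT151 and non-neutralizing binding separately, each relative to 2G12 or PGT121, and give VRC01 no role in acceptance. Glycan shielding at position 197 can leave abundant, cleaved Env nearly unstained at the CD4 binding site despite neutralization sensitivity. A VRC01/F105 criterion could therefore eliminate good lines.

Both expression markers will be run, since either epitope may be absent. We will titrate cleavage-dependent PGT151 and PGT145 alongside non-neutralizing F105, b6 and 39F. PG9 is unsuitable because it can recognize uncleaved protein equally well. VRC01 will document site accessibility only.

Each antibody's score will be its fluorescence above empty-vector cells divided by the marker's fluorescence above empty-vector cells. Thresholds will come from the cleaved and uncleaved reference lines, scored with that same marker.

Lines with high PGT151 and low non-neutralizing scores will advance. High non-neutralizing scores will exclude a line as uncleaved or open. Expressing lines that score low on both will be held as unresolved. PGT145 binding will count in a line's favor, but its absence will not disqualify one.

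Advancing and unresolved Envs will then be paired with their own cleavage-defective mutants. We will look for unchanged expression and a rise, possibly modest, in non-neutralizing binding, indicating previously hidden epitopes.

Banking will require immunoprecipitation of plasma membrane Env with a cleavage-independent antibody that binds the isolate. The blot must show gp120 and little gp160 next to an uncleaved control. Shedding with soluble CD4 will be treated as corroboration only.

Where a cleaved Env stains weakly with VRC01 and carries the glycan, we will try an aspartate at position 197 in a companion line, accepting it only if quaternary antibodies still bind and 17b stays low.

Support for this scheme is limited to closely related clade B Envs, so our blots will serve as its check in CHO cells. Conclusions will not extend to soluble proteins.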